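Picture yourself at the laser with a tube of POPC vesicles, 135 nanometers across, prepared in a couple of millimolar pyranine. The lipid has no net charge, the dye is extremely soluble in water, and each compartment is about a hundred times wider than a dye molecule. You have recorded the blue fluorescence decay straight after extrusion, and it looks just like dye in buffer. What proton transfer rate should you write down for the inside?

You can't tell yet, because outside dye dominates that trace. Gel-filter, measure promptly, and fit the early decay with the instrument response, leaving the rate free. Expect around five per nanosecond, roughly half the bulk value. Why? Count molecules. Inner-leaflet lipids far outnumber trapped dye molecules, so membrane interaction is plausible even in a wide compartment. The evidence is slim, so check against free dye in the same buffer. And don't assume that slower dye reports proton transfer at the surface. For that job, tether the probe to a lipid.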